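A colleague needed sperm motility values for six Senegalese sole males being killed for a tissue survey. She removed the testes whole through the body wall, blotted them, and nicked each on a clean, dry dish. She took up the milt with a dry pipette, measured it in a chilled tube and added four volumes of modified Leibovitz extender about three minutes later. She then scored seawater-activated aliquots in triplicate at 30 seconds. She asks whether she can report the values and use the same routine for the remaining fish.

Her routine is sound. Dry collection followed by dilution causes trouble when sole are stripped, because milt leaving the pore is almost always mixed with urine. The resulting change in osmolality and pH appears to activate sperm early, so even a few minutes spent measuring costs motility. Stripped milt should therefore go straight into a syringe already holding extender.

These samples came directly from excised testes and never passed through the pore. They met no urine, and the dry dish and pipette kept seawater away too. The sperm stayed in their own fluid, where they remain inactive, so three minutes in a chilled tube is no reason to distrust the readings or repeat the work.

She should carry on collecting dry, measuring and adding four volumes of extender, which gives her an exact dilution in one step. She can average the three readings for each male and report those values, stating that they describe testicular sperm read 30 seconds after activation. The remaining fish should be handled with the same timing.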